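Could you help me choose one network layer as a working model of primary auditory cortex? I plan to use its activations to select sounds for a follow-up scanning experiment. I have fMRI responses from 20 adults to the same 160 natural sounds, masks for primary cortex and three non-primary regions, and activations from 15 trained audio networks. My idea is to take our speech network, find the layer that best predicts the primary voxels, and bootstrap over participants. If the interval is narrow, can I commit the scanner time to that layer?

A hasty analysis would present one metric's favourite layer as the layer of primary cortex. In human auditory fMRI, group-averaged layer assignments across networks and regions replicate closely with the same sounds under either regression or representational similarity analysis (RSA). Yet the two metrics agree only weakly. Your bootstrap measures sampling noise, so it would overstate how firmly the region is tied to that layer.

Why do they disagree? The cause is unknown. Regression may downweight features that the brain lacks while RSA counts them all, or normalisation and voxel pooling may be responsible. Your decision does not depend on the answer, since more participants will not remove a systematic difference of any origin.

1. In each participant, predict every voxel from each layer's time-averaged activations with cross-validated ridge regression. Choose the layer with the highest noise-corrected explained variance, and take the median across each region's voxels.
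2. For RSA, z-score units and voxels, and compute one minus the Pearson correlation between response patterns for every sound pair. Choose the layer whose dissimilarities have the highest Spearman correlation with the region's.
3. Express the choices as relative depths from 0 to 1, and average across participants.
4. Split your listeners into two groups of ten. For each metric, correlate the groups' depths across all 60 network-region pairs. Then correlate the same depths between metrics. Agreement well below both reliabilities means that the assignments depend on the method.
5. Test regional depth differences under each metric, paired within network. For trained networks that outpredict a standard spectrotemporal filter model, expect both to put primary cortex shallower than non-primary cortex.

Now look at your speech network's two candidates for primary cortex. If they coincide, use that layer. If they differ, the comparison cannot tell you which is right, so carry both forward, labelled by metric, and book the scanner for predictions that hold under both.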